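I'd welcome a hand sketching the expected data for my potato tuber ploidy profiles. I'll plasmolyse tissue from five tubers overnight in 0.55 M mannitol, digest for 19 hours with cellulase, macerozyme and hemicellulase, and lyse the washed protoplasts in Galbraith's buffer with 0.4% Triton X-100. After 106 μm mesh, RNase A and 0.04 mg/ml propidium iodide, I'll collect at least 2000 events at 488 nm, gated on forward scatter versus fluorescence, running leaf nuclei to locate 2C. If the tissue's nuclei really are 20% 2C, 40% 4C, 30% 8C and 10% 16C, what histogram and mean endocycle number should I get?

Tuber tissue is packed with starch, and a 106 μm mesh will pass many granules, so could those or clumped nuclei masquerade as ploidy peaks? Starch scatters strongly but binds little propidium iodide, so your scatter versus fluorescence gate separates it from nuclei. Washing the protoplasts removes much of the wall debris, and what remains gives a smear, with no reason to cluster at exact doublings of the leaf 2C signal. Clumping should be minor in a dilute detergent lysate, and substantial aggregation would reveal itself as 6C and 12C peaks. None of this should materially shift your proportions.

Expect four peaks, evenly spaced on a logarithmic fluorescence axis, at 1, 2, 4 and 8 times the leaf 2C position. For 2000 gated nuclei, they will contain about 400, 800, 600 and 200 events, with 4C tallest and a little background at low fluorescence.

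The mean endocycle number is (0 × 0.2) + (1 × 0.4) + (2 × 0.3) + (3 × 0.1) = 1.3, with a counting standard error of about 0.02 per sample.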